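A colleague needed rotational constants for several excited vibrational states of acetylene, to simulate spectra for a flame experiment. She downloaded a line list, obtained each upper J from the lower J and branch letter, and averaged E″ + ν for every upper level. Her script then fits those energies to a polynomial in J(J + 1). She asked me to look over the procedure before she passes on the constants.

Constants released now could be fitted to mixtures of different rotational levels. Her script takes every branch letter on trust, yet databases can carry wrong letters on lines whose other entries are intact. Near J = 20 in acetylene, one such line brings an energy almost 50 cm⁻¹ out of place into an average. Confusing Q with P or R also flips the inferred e/f parity. Medians will not save groups dominated by intruders.

I recommended identifying each record in the database's parent list without using its branch, upper J or upper parity. She should require an identical lower state, a position within 0.005 cm⁻¹ and an intensity within a factor of two at the same temperature and abundance. Where the paired labels differ, trusted energies will show which allowed upper level lies at E″ + ν. After reading some raw records to exclude a parsing mistake, she should log the corrections, regroup the empirical lines and refit.

I do not know that the acetylene list is affected. If she finds negligible disagreement, her original grouping can stand.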